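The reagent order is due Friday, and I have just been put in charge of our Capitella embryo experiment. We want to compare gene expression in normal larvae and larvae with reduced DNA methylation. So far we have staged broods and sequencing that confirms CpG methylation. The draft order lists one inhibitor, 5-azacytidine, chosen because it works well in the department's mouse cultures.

One drug is a gamble, because cytidine analogs behave inconsistently even among annelids. Owenia embryos are damaged by this one without measurable demethylation, cannot cleave in decitabine, and lose just a few percent in zebularine. Nematostella suffers under all three, although GSK-3484862 removes most of its methylation without obvious defects.

I'll add zebularine (10–100 µM) and GSK-3484862 (about 5 µM, still unvalidated in annelids) and pilot everything together against solvent. I'll sequence methylation in at least three crosses, pick the lowest consistently effective dose that preserves patterning, and base replication on that loss, however modest.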